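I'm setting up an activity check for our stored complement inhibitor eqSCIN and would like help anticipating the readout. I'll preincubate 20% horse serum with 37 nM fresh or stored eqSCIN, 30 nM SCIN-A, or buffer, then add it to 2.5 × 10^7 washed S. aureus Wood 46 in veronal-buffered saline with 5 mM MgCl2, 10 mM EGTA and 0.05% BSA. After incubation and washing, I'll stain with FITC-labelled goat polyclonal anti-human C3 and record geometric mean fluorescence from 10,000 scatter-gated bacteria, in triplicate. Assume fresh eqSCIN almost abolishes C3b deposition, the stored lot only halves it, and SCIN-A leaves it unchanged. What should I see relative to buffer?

My first thought is that the antibody was raised against human C3, while the bacteria will carry horse C3b. The proteins are well conserved, though, and a polyclonal recognises many epitopes, so I expect useful cross-reaction. Weaker binding would reduce the specific signal by the same factor in every tube, which cancels in the ratio to buffer. It would matter only if the buffer signal barely cleared background, and that is unlikely with the dense deposition expected here. Magnesium with EGTA leaves the alternative pathway working, and its convertase is what eqSCIN inhibits.

Next I ask what wouldn't cancel. Autofluorescence and nonspecific antibody binding add to the signal, so they survive division by the buffer value. With S. aureus, the obvious worry is protein A capturing the antibody regardless of C3b. But Wood 46 has very little protein A, and goat IgG binds it weakly, so I expect a low floor. For illustration, a floor at 5% of the buffer signal would make a true halving read as about 53%, which changes nothing. Stained bacteria incubated without serum, or with EDTA-treated serum, would give me that floor.

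Otherwise, the tubes share the same serum, bacteria and stain. The small difference between 30 and 37 nM doesn't affect the prediction, since the effects on deposition are already given.

So, with buffer set to 100%, I expect fresh eqSCIN to bring the geometric mean close to background, the stored lot to give roughly 50% after background subtraction, and SCIN-A to stay near 100%. I'd read that as partial loss of activity in storage, although it would take a titration to say what fraction of the protein remains active.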